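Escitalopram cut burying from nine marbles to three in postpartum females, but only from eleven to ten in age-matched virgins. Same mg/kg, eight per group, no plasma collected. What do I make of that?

My best bet is that the postpartum females really are more responsive at this dose, but you can't yet tell whether that reflects brain sensitivity or drug exposure. The baselines are similar and the virgins had plenty of room to fall. First test the treatment by reproductive state interaction, with its confidence interval, because significance in only one group doesn't establish a difference. Plot individual counts too, since two or three non-buriers can drive a mean at eight per group. If these were before and after scores, you also need vehicle groups to exclude habituation.

Greater sensitivity is plausible because serotonin and neurosteroid signalling change after birth. In nursing dams tested away from their pups, repeated low doses of citalopram can reduce burying while leaving virgins unaffected, though that may not hold for a single dose or every strain. Greater brain sensitivity would show up as less burying at the same drug concentration. The virgins may simply need a higher dose.

Exposure comes next. Lactation changes body composition and clearance, so equal mg/kg needn't give equal levels, and the direction is hard to predict. If you dosed through water or food using an assumed intake, this becomes my first suspect, since nursing dams consume at least twice as much.

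The other candidate is that treated dams were less active or preoccupied with finding their pups. Check any video for distance travelled, digging and escape attempts, comparing within each state because dams normally move less. Less digging with normal movement supports a specific effect.

Next time, run vehicle and about 1, 3 and 10 mg/kg IP in both states for the same number of days as before, ending 30 minutes before testing and aiming for twelve per group. Keep pups out of the test cage and out of earshot, since their presence alone can nearly abolish burying. Fix the postpartum day and separation time, match housing, and score blind. Collect plasma and brain straight afterwards. Higher levels in dams point to exposure, while a stronger response at matched levels points to sensitivity. If animals are scarce, repeat just your original dose with sampling, and assay any frozen brains you kept.

For now, report a larger reduction in postpartum females at this dose, provided the interaction holds, and state that exposure wasn't measured.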